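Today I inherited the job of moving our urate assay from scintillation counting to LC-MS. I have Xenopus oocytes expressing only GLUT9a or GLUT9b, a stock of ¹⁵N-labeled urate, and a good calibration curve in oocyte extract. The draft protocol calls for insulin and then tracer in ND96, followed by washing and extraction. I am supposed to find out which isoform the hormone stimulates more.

A better detector won't recover a response the cells barely make. I'm still relying on their own insulin receptor, so ND96's K⁺ could mask severalfold stimulation and invert my ranking. I'll replace the KCl with equimolar NaCl during both treatment and uptake, keeping ND96 alongside and running untreated and water-injected controls in each. Since the baselines may shift unequally, I need the extra picomoles per oocyte as well as fold stimulation, both after background subtraction. Whatever order emerges, I can claim it only for that buffer.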